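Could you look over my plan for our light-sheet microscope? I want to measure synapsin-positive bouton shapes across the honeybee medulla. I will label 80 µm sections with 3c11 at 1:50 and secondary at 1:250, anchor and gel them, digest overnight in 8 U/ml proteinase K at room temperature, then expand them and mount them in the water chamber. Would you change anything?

Your images will come from label spread through a swollen gel, so expect them to be dimmer than conventional sections, whichever microscope you use. Staining once may leave signal unclaimed: anecdotally, repeating both antibodies helps even after proteinase K. Keep your first staining, then repeat both between digestion and expansion, at the same dilutions, for two days each at 4 °C. On one brain, compare against once-stained and no-primary gels, matching settings and depth and correcting for expansion. Continue if boutons brighten and the control remains dark. If they don't, skip the repeat.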